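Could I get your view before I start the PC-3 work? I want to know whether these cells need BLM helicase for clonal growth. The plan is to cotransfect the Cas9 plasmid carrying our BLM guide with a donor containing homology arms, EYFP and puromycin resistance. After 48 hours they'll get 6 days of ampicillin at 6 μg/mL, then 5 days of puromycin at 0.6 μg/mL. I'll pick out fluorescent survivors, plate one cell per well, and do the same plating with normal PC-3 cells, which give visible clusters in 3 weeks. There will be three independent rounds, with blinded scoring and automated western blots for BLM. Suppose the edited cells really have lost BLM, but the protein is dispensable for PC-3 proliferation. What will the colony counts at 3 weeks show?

Ampicillin targets bacterial cell walls, so it won't select or harm PC-3 cells, and you can drop it. Puromycin does the selecting, and the survivors carry an enzyme that inactivates it. Could transfection and selection still leave them too battered to clone? Transfection stress mostly passes within days, and you're plating about thirteen days later, choosing resistant cells after a modest dose. They then get three weeks to grow. Any lingering effect might trim plating efficiency, but it shouldn't prevent colonies.

So if BLM is dispensable, I'd expect visible colonies from both groups in broadly similar numbers, perhaps slightly fewer from the edited cells, with plenty of empty wells in both.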